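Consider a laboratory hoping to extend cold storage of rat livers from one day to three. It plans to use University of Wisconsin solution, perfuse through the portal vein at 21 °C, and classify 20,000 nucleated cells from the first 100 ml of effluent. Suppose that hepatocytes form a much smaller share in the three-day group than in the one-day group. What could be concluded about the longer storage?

Begin with what a low value means when damage is judged from an initial release of intact material. Little may have been harmed. Alternatively, the harmed material may have broken up beyond recognition, or may still be lodged inside. Opposite conditions can therefore give the same reading, and counting more of the same sample cannot separate them.

Here the material is hepatocytes, and a small early share is just what severely injured rat livers produce. It is not known whether the missing cells have lysed or are merely slow to detach. A laboratory that took the result as reassurance would adopt the more damaging storage time.

The result therefore gives no support to three-day storage. First effluent can rank injury backwards, reading about eightfold lower after severe than after moderate ischemia, with the severely injured organs yielding whole hepatocytes only later. High aspartate aminotransferase and potassium in that effluent would strengthen the suspicion. To obtain a usable ranking, set aside the first 100 ml and recirculate about 400 ml for three hours at matched pressure limits. Sample the mixed reservoir before flushing, and concentrate at 200 g and stain within the hour. In this fraction, expect hepatocytes to form roughly a sixth of nucleated cells after one day and half after three.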